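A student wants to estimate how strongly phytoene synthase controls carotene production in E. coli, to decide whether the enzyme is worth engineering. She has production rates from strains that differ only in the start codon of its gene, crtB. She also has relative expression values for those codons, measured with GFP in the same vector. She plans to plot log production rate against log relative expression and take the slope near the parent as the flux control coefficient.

**1. Will her slope estimate the coefficient?**

It will not do so reliably, because the horizontal axis describes GFP. On crtB, codon strengths may differ severalfold and trade places, even among canonical starts in the same vector. The slope could have the wrong size or sign, misdirecting her engineering decision.

**2. What should she plot instead?**

She should plot against synthase measured in each strain, first piloting every extract over a wide dilution series. The coefficient is the local slope, Δln(rate)/Δln(enzyme), assuming unchanged activity per molecule. Codon behavior has been compared on few genes, so only these measurements can show how far off her table is.

**3. How can she obtain more levels near the parent's?**

She should check crtB for early in-frame starts, randomize all three bases of its start codon, and verify an even pool by sequencing. If a fraction f is useful, n colonies include one with probability 1 − (1 − f)^n. She can pick a range of colors, measure synthase and production, then sequence, rebuild and retest suitable variants.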